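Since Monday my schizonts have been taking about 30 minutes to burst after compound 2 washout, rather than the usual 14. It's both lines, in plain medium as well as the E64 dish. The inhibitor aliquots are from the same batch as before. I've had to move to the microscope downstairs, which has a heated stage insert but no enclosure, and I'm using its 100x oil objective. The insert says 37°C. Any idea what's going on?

Your cells are very probably too cold. An unheated 100x oil objective draws heat through the coverslip, so the field you're watching can sit several degrees below the insert's reading. That fits both lines slowing in both media just when you moved.

To confirm it, split one washed prep between the microscope and a tube at 37°C, and smear the tube at 15 and 20 minutes. If it has mostly burst while the filmed cells wait, the setup is responsible. A fine thermocouple on the glass of a dummy dish, over the oiled objective, will show the real temperature.

- The best fix is an objective heater at 37°C, given 30 to 60 minutes to settle.
- Without one, use a 40x dry objective, which is enough to time bursting.
- Either way, keep the lid on, prewarm the dishes and medium, and block draughts. Only raise the insert setting with a probe in place, as the edges can overheat.

If the sample really is at 37°C, turn down the lamp, which may be brighter than your old one, and use 25 mM HEPES if you've lost CO2. If the tube is slow too, suspect cooling on the way downstairs and do the final wash beside the microscope.

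Keep the timings since Monday separate from your earlier data, since they won't be comparable.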